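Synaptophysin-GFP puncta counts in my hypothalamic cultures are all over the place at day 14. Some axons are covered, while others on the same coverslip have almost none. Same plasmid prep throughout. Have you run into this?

The likeliest cause is expression varying between neurons, since each takes up a different amount of plasmid. Plot puncta per 100 µm against soma brightness, then stain a coverslip for MAP2 and bassoon.

- If counts track brightness, use less DNA or low-dose lentivirus, and analyze within a fixed brightness range.
- If puncta cluster where axons meet dendrites, target availability is responsible. Plate evenly and compare only contacting segments.
- If sparse axons are beaded or fragmented, exclude them and transfect more gently.

Remaining differences may be real, because hypothalamic cultures mix many cell types maturing at different rates. Next time, cotransfect a red cell fill so you can choose axons blind to GFP, and treat each independent culture as a replicate.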